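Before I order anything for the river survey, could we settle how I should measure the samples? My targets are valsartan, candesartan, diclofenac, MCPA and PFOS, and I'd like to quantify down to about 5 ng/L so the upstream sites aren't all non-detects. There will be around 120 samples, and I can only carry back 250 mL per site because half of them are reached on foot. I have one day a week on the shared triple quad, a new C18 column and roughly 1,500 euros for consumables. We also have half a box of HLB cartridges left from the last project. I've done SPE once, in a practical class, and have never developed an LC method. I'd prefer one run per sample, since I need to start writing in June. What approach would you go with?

I'd use HLB extraction and one electrospray run with polarity switching: positive for the two sartans, negative for the rest. Concentrating 250 mL to 0.5 mL turns 5 ng/L into a comfortable 2.5 ng/mL.

Condition 200 mg cartridges with methanol and water. Load glass-fibre-filtered samples (pH 3) at 5 mL/min, rinse, dry and elute with 8 mL methanol. Evaporate and reconstitute in 50% methanol. Inject 5 µL, running 10 to 95% methanol over ten minutes with 1 mM ammonium fluoride (toxic, never acidify it). It can give much stronger sartan signals than formic acid, though check with a standard on your source. If fluoride isn't allowed, 2 mM ammonium acetate in negative mode covers all five.

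Buy labelled standards (added before extraction), extra cartridges and polypropylene bottles. Avoid PTFE, and test blanks and spiked river water first. Allow two instrument days for development and four for samples.

On day one, also try injecting 100 µL of spiked river water directly. If 5 ng/L quantifies for all five, skip SPE.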